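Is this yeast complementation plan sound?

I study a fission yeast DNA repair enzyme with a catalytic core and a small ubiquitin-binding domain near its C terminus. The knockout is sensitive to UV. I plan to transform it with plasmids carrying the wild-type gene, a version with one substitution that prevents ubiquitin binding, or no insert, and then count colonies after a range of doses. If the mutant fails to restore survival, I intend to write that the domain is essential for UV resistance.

The assay is suitable, but that claim needs the domain disabled in a second way. In any protein, a substitution can disturb more than the interaction it was aimed at.

For Polη expressed ectopically in Polη-deficient human fibroblasts, a point mutant of the ubiquitin-binding zinc finger can accumulate poorly on chromatin and rescue UV survival much worse than a nuclear-targeted truncation missing the entire domain. The mutation may have a side effect, or the truncation may bypass a real requirement. For your yeast enzyme this is only a risk, which you can check as follows.

1. Build a version lacking the domain. This is the addition that matters most. If the cut removes a nuclear localization signal, supply one, and match localization signals across the constructs.

2. List whatever else the cut removes. If it takes another binding motif, mutate that motif alone in the full-length protein, so that you can see what its loss costs.

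3. Use the same vector, promoter and tag throughout, and confirm comparable abundance by immunoblot. Check nuclear localization as well.

4. Fractionate cells with and without UV, using a yeast protocol, and blot the chromatin fraction alongside histone and soluble markers. A protein can be plentiful yet scarce on chromatin. Foci are no substitute, since a protein can reach chromatin without forming them.

5. Confirm that the shortened enzyme retains catalytic activity. Otherwise, its failure would tell you little about the domain.

6. Run all the survival curves together, normalizing each strain to its unirradiated plates.

If the point mutant rescues fully, the mutated residue is dispensable in this assay. If both designs fail and the deletion is catalytically active, the domain is probably needed. If only the deletion rescues, report the requirement as construct-dependent, and test a precise domain-only deletion or another substitution before calling ubiquitin binding either essential or dispensable.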